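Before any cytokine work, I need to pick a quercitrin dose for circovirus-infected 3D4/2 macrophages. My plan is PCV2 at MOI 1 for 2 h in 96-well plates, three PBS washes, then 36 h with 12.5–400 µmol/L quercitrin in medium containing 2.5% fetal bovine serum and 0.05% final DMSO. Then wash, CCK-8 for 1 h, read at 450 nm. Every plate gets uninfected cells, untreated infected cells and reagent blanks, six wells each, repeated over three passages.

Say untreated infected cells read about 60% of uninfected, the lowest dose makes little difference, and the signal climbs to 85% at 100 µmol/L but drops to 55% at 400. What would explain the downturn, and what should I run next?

CCK-8 reports the total reducing activity of the cells left after washing, so the downturn means fewer or less active cells. DMSO could affect either, but 0.05% is well below usually troublesome levels, and a constant concentration cannot explain a rise followed by a fall. Quercitrin can itself reduce tetrazolium, but washing removes most of it, and carryover would raise the signal most at the highest dose.

Solubility deserves a check. Delivering 400 µmol/L in 0.05% DMSO requires an 800 mmol/L stock, roughly 360 mg/mL, which is unlikely to dissolve readily. Undissolved material would make the top doses uncertain and could stress the monolayer. Simple saturation, however, would tend to produce a plateau, so losing the whole benefit still points to harm at the top dose.

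The likeliest explanation is protection at intermediate concentrations, offset by quercitrin toxicity or growth inhibition at 400 µmol/L. Next, run the same series on uninfected cells for 36 hours in 2.5% serum, alongside infected cells, with matched vehicle and cell-free compound wells. Inspect the stock and wells for crystals, and if necessary use a weaker stock with DMSO raised equally throughout, such as 200 mmol/L and 0.2%. Live/dead counts will distinguish killing from slowed growth. Take 100 µmol/L into the cytokine work, with 25 and 50 as lower doses, provided it leaves uninfected cells at roughly 90% or more of the vehicle control.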